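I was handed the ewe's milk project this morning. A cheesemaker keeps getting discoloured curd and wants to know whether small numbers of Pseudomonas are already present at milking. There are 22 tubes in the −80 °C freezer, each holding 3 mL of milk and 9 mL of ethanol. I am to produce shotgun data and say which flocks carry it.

If I extract everything, I can expect over 95% sheep reads and may miss a scarce organism altogether. My hesitation about selective host lysis is that ethanol could leave the bacteria open to the nuclease. But depletion can still work on milk stored like this, so I will make it my starting point.

I will mix each thawed tube, spin 4 mL at 16,000 × g, take off every trace of liquid and resuspend in 200 µL of PBS. HostZERO depletion comes next, and only then bead beating, for 3 minutes at 50 Hz in a precooled mill.

Support for ethanol tolerance is narrow and does not cover Pseudomonas. I therefore need a pilot using milk spiked before the ethanol goes in, plus unspiked milk, each split into depleted and undepleted halves. I will continue if depletion lifts target reads per million clearly above background, using Kraken2 calls confirmed by BLAST.

My particular difficulty is that kits can carry Pseudomonadaceae DNA, which would look just like successful enrichment. Every kit gets a sequenced blank, and I will not call a flock positive on a signal the blank could explain.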